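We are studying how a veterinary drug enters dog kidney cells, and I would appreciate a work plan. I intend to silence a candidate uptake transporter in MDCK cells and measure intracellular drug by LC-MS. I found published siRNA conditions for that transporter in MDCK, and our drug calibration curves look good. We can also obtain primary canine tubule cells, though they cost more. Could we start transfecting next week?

Let transporter abundance decide which cells you use and when you start. Cultured kidney cells can lose transporters, whatever a published protocol implies. If yours is absent, unchanged uptake after siRNA would say nothing about whether it carries the drug.

First, find untreated or vehicle samples in several MDCK RNA-seq studies on other subjects, noting the substrain. Express the transporter as a fraction of each sample's protein-coding total, times a million. If it repeatedly falls under about one while TBP is readily detected, assume it is probably unexpressed and budget for another model.

Then compare your MDCK stock with the primary cells under uptake conditions. Use intron-spanning primers, dog kidney RNA as a positive control, and reactions lacking template or reverse transcriptase. Treat a mid-thirties Ct, or a gap of roughly five or more cycles after TBP, as a warning. Verify protein with an antibody tested on positive and negative lysates.

Transfect only cells that clearly express it. If neither does, overexpress the transporter in MDCK against an empty vector. That asks whether it can carry the drug, leaving its normal contribution open.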